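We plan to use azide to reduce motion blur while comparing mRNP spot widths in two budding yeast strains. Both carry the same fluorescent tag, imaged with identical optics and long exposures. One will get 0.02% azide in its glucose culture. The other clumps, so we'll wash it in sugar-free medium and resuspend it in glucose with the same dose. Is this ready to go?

The usual worry would be unequal labels or optics, but yours match. What differs is the handling just before treatment, and cells don't shed their recent experience on entering an assay. Melanoma cells from crowded dishes remain viable yet make poorer tumours in mice, probably through a shift toward maturity.

Your wash is that earlier experience. Expect the washed strain's particles to stay more mobile, so they may smear more and appear larger.

Azide's effect depends on its delivery. Direct addition takes about 60% off mRNP diffusion, and addition after washing only about 30%, probably because the cytosol acidifies less. Give both strains the same route. Since one needs washing, wash both five times, resuspend in 2% glucose with 0.02% azide at the same pH, and image at 30 minutes. Check with shorter exposures that leftover movement isn't setting the widths.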